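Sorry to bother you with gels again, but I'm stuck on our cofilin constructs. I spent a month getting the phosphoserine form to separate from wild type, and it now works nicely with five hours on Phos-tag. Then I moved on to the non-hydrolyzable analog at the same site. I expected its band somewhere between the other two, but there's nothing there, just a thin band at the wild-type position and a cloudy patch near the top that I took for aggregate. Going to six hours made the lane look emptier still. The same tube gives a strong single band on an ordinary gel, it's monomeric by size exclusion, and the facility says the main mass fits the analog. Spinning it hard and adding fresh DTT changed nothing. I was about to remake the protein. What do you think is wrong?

I think the cloudy patch is your analog and the run is too long for it, so don't remake the protein. Although its higher second pKa suggests weaker Phos-tag binding, the analog can run far above phosphoserine, and a run long enough to separate phosphoserine from wild type can spread it into a haze. That fits the emptier lane at six hours, and your other checks argue strongly against aggregation or a bad prep. The thin band is probably a little unmodified or misincorporated protein.

- Shorten the run first. Try your current gel for about 100 to 120 minutes at 25 mA with all three proteins side by side. The spacing for cofilin needs checking, so adjust to the shortest run that gives a compact, well-separated upper band. It's fine if wild type and phosphoserine co-migrate.
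- If it still smears, cast gels with a half and a quarter of your current Phos-tag, reducing the metal in proportion. The patch should move down and tighten.
- As a quick check, run the same recipe with no metal and about 1 mM EDTA in the gel. If the patch becomes one strong band near wild type, Phos-tag binding was responsible.
- Confirm its identity with a cofilin or tag blot, including the stacking gel. Wash in 10 mM EDTA first, or it may not transfer.

If it stays diffuse, try switching between the manganese and zinc Bis-Tris systems. Expect to use a short run for the analog and keep your five hours for phosphoserine, which is fine, as the mass already supports incorporation.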